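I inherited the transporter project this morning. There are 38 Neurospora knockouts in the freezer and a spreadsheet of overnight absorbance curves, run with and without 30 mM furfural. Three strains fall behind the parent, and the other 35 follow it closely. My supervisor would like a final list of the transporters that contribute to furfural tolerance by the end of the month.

I can't clear those 35 yet. A knockout can track its parent in a well and still spread poorly on furfural agar, perhaps because overnight absorbance says little about prolonged hyphal extension. Few examples are known, so plating is how I'll learn whether we have any.

All 38 therefore go into both formats, on one carbon source, beside the parent, in three independent replicates. I also need a harsher dose. I'll try 0, 30 and 60 mM, checking the parent first.

I must allow several days for radius measurements, since an empty-looking plate tomorrow may recover. I'll note when each colony starts, then fit its slope from there. Dividing each knockout's treated-to-untreated slope ratio by the parent's will separate sensitivity from ordinary slowness, with values under one pointing to sensitivity.

Liquid lag, endpoint inhibition, and germination at four and six hours each get their own column. Any defect that repeatedly exceeds the parent's scatter keeps a strain on my list. Then I'll restore the gene and look for rescue wherever the defect appeared.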